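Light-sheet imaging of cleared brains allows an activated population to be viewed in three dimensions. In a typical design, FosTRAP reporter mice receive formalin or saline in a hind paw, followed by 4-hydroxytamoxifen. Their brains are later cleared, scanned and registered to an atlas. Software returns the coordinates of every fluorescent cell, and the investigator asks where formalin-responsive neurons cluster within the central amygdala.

No microscope can distinguish reporter switched on by needle puncture from reporter switched on by formalin. Dosing at the one-hour Fos peak risks capturing both, so give aqueous 4-hydroxytamoxifen about five hours after injection. Sham labeling, still raised at two hours, has largely subsided by then, while formalin labeling endures. Because this interval is only tentatively established, scan brains from both treatments at both delays, together with drug-only controls. Adopt the delay that leaves saline near baseline and formalin well above it. Studies of purely acute responses need earlier dosing.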